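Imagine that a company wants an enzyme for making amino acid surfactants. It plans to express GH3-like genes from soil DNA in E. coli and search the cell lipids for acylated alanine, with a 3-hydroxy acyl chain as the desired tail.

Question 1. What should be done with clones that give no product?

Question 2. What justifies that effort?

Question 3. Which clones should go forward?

Answer 1. Assay their lysates with labelled alanine, ATP, Mg²⁺ and fatty acid, testing palmitate and the desired hydroxy acid separately beside empty-vector controls.

Answer 2. The ornithine-acylating Singulisphaera enzyme OlsH is active in supplemented lysate but can yield nothing detectable in cells, a sparsely documented negative. It also gives far less signal with hydroxy acid than with palmitate. These soil enzymes might be overlooked in either way.

Answer 3. Advance those making product that controls lack, with either acid. Keep the rest until you have checked solubility, other substrates and a known active enzyme.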